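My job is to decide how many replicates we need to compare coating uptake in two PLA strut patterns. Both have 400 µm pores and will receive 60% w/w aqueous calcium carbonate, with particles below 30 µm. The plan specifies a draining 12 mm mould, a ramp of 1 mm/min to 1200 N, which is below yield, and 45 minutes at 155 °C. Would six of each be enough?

Before estimating scatter, I should ask what the mean will represent. We would be squeezing a dense suspension for a long time in a container that leaks. A suspension flows only while it keeps enough liquid, so it may stop moving well before the press does.

Our 5 mm or so of travel would last five minutes. At that pace this slurry infiltrates poorly, probably because it loses its water before getting inside. Both patterns would come out thinly coated, although every force trace would end neatly at 1200 N. I could end up reporting that pattern makes little difference when neither had been properly filled. More replicates would only make that misleading result more precise.

I'll change the ramp first, to 150 mm/min in displacement control, running straight to 1200 N and stopping. That cuts the stroke to about two seconds and sits within the useful range of 100–200 mm/min. A spare of each pattern will show any overshoot, which I'll correct by lowering the stop trigger.

Then I'll treat six of each as a pilot. After heating, sonicating and drying, I'll divide mass gained by final mass, expecting roughly 6–8%. The final replicate number will come from the scatter among those scaffolds, all pressed at 150 mm/min.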